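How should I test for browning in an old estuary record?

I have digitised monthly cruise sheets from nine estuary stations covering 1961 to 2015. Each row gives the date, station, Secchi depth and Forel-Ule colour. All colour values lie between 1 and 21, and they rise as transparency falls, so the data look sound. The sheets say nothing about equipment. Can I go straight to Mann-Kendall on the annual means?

**Best answer:** First check that the early crews could record brown. The scale combines Forel (1-11) and Ule (12-21) sets. Anyone carrying only Forel logged brown water as 11 or less, or left a blank, so acquiring Ule mimics browning. Capped data can pass both your checks.

Before removing outliers, select turbid samples, starting with Secchi depths of 2 m or less. For each year, count blanks, 11s and readings of 12 or more. Compare that last count with n × p, where n is the year's number of turbid samples and p is the share of comparable samples reaching 12 in full-scale years. Almost none, where many are expected, means probable capping, even without documentation. Excess 11s or blanks strengthen the case.

Start your test where Ule classes appear consistently. Drop capped periods whole, since removing only turbid rows biases them towards clear water, and report how the trend changes. If little remains, analyse Secchi depth.

The cutoff is only a guide, so adjust it to where your full-scale years commonly reach 12.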